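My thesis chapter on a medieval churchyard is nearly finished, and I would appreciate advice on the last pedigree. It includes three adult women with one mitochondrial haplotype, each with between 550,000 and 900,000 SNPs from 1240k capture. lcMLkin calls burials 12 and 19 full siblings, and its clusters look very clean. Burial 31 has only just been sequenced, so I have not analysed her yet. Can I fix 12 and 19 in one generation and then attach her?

Hold off until you have seen where along their chromosomes 12 and 19 match. Clean clusters and high SNP counts do not stop lcMLkin from calling a mother and daughter siblings, and the rate of that mistake has not been established.

Put each genome through GLIMPSE separately, then ancIBD. Plot how many segments exceed 12 cM against their combined length. Sisters share about three quarters of the autosomes, while mother and daughter share virtually all, in fewer pieces.

Also calculate mismatches per overlapping SNP from pseudo-haploid calls. Grow the windows from 1 Mb until the error, sqrt(p(1−p)/n) for n sites at rate p, is much smaller than 0.25b, where b is your unrelated average. Sisters switch among b, 0.75b and 0.5b, but mother and daughter track 0.75b throughout. Secure pairs at comparable coverage will show you both shapes.

Matching answers take precedence over lcMLkin. Anything less leaves the first-degree type unresolved. Then test 31 against both women. A mother's sister, for example, should be second-degree to the daughter, provided runs of homozygosity show no close inbreeding.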